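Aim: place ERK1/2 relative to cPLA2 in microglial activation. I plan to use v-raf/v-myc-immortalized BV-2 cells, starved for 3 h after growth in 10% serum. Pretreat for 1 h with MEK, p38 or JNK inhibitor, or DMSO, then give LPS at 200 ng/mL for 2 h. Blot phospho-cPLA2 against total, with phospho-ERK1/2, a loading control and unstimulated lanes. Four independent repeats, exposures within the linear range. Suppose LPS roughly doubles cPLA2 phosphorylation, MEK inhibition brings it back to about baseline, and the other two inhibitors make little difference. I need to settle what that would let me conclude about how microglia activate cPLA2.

The first thing I would weigh is that BV-2 cells carry v-raf, which acts directly upstream of MEK. Constitutive ERK activity could maintain cPLA2 phosphorylation, so that a MEK inhibitor lowered the signal without interrupting anything LPS had done. To explain your result that way, though, the oncogene would have to supply a large basal signal whose removal happened to offset an LPS increment from another kinase. You have a twofold induction, a return to about baseline, and no evident contribution from the other two MAP kinases, so the simpler reading is much likelier. Your phospho-ERK lanes also test it directly: ERK phosphorylation should rise with LPS and disappear with the inhibitor. An inhibitor-only lane would show how much basal cPLA2 phosphorylation depends on MEK.

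The two negative results are a little softer, since p38 can phosphorylate the same site, Ser505, and an ineffective inhibitor would look like an irrelevant pathway. Near-complete reversal by MEK inhibition leaves little room for a large independent route at 2 h, so this does not threaten the main finding. Check phospho-MK2 and phospho-c-Jun if you want to state those exclusions firmly.

Finally, Ser505 phosphorylation enhances cPLA2 activity, but the enzyme also needs calcium-dependent recruitment to membranes. That limits the wording of your claim without changing the order of the pathway.

With the expected phospho-ERK pattern, you can conclude that MEK–ERK1/2 lies upstream of cPLA2 and is required for most of its LPS-induced phosphorylation in BV-2 cells at 2 h, with little apparent contribution from p38 or JNK. That is a sound working model for microglia and fits ERK's known ability to phosphorylate Ser505. Repeating the key comparison in primary cells would establish its generality, and measuring arachidonate release would extend it from phosphorylation to enzyme activity.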